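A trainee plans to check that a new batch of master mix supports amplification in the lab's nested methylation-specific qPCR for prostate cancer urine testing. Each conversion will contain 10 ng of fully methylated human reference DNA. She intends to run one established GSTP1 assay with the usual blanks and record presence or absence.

Positive calls arise when primers amplify methylated DNA after bisulfite conversion.

**When does one assay fall short?** In low-input patient urine, assays on different regions and strands of an island often detect different prostate cancer patients, so two are the default.

**Does that apply here?** No. Her reference supplies thousands of copies, methylated throughout. The target is neither scarce nor patchy, and there is no unmethylated template to mimic it through incomplete conversion.

**What should she do?** She should run the single assay and accept the batch when the reference amplifies and the blanks stay negative.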